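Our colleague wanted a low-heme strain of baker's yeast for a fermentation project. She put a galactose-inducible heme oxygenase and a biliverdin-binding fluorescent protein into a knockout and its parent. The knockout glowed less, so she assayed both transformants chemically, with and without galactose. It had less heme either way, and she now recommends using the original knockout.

This fluorescence comes from destroying heme, and every culture she tested carried the enzyme's gene. Leaky expression could disturb the strains unequally, so uninduced cells are not sensor-free. The original knockout might even have extra heme. Whether yeast shows such reversals needs its own check.

Before adopting it, she should grow both genotypes with induced sensor, uninduced sensor and no sensor under matched conditions. She should measure heme chemically per unit biomass and calculate knockout/parent for each. Only the sensor-free ratio can support her recommendation.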